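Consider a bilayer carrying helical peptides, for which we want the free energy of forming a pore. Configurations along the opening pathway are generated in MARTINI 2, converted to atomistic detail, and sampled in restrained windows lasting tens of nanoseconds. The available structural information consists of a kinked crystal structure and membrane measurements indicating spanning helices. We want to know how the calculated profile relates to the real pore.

Each window estimates a probability distribution along the nucleation coordinate ξ. Removing the bias gives G(ξ) = −RT ln P(ξ) + C, provided all other motions equilibrate.

Suppose instead that peptide shape relaxes over microseconds. In a window of length t, the fraction relaxing is roughly 1 − exp(−t/τ), only a few percent when t is 50 ns and τ is a few microseconds. We therefore obtain G(ξ | starting shape), which looks converged because shape barely changes.

Starting shape comes from the coarse-grained topology. Assigning the kink as a turn removes helical dihedral restraints and admits U shapes, whose weaker pore stabilization can raise G by tens of kJ/mol.

It follows that the assignment should describe the pore-bound state. Here, set all residues to helix, equilibrate the lined pore, and backmap, leaving modest bending to the unrestrained atomistic model. Evidence of sharply bent pore-bound peptides would justify a hinge instead.

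This argument does not prove the resulting energies accurate, and laboratories' findings differ. Check by counting both shapes around backmapping and comparing a separate hinged preparation.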